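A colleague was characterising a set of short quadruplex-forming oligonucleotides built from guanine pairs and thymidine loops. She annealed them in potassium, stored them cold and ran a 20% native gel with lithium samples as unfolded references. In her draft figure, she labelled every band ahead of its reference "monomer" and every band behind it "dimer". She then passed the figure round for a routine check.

The "dimer" labels go beyond the evidence. A single strand folded into a two-tetrad chair with anticlockwise lateral loops can run slightly behind unfolded DNA, where multimers also run. Few such chairs have been assigned, but the possibility means that each slow sample needs its own test.

She should first heat and cool each one at 0.2°C per minute, following absorbance at 295 nm near the gel concentration. Hysteresis favours multimers, although its absence does not prove a monomer. Imino NMR comes next. Eight peaks with several above 12.0 ppm, all lost immediately in D2O, indicate a two-tetrad monomer. Peaks mostly below 11.7 ppm, some surviving overnight, indicate multimers.

Above all, she should not carry an NMR verdict straight back to a much more dilute gel, because the dimer-to-monomer ratio falls in proportion to free monomer concentration. Separate tenfold dilutions of DNA and potassium will reveal monomer peaks by their relative growth. Until then, the figure should say "slow band, strand number unassigned".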